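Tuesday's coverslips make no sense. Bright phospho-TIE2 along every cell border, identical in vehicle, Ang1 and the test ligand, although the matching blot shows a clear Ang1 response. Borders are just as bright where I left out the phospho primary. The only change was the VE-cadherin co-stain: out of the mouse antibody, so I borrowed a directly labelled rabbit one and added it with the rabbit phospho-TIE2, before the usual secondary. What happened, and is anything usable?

Your anti-rabbit secondary almost certainly bound the rabbit VE-cadherin antibody. A directly labelled antibody is still rabbit IgG, so VE-cadherin appeared in your phospho-TIE2 channel, regardless of treatment or whether the phospho primary was present. Bleed-through from its label is less likely, and a coverslip with only the conjugate and no secondary would reveal that.

Tuesday's phospho-TIE2 channel isn't usable, and subtracting background won't rescue it. The VE-cadherin channel should still be fine for junction morphology, provided the fluorophores are well separated, as should any nuclear stain. Your blot stands, so the Ang1 stimulation worked.

The simplest repeat uses mouse VE-cadherin again, or a goat antibody with cross-adsorbed donkey secondaries. If you have spare fixed coverslips, you can stain for phospho-TIE2 alone today.

If you must use the borrowed antibody, stain sequentially. Apply phospho-TIE2 and its secondary, wash well, then block with 5% normal rabbit serum for an hour to occupy the secondary's free binding sites. Add the labelled VE-cadherin last. Keep the control without phospho primary and check that its borders are dark in that channel before imaging the rest, because real phospho-TIE2 also collects at junctions.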